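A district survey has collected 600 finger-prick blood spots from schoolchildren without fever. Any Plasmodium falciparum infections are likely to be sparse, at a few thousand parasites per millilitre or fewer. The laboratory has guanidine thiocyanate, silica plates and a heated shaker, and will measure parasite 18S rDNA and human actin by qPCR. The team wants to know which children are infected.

Each Ct reflects starting copies multiplied by that target's recovery. Actin therefore vouches for parasite DNA only if both recoveries move together. They need not: overnight lysis in guanidine thiocyanate at 65 °C can improve actin while making scarce parasite DNA undetectable. Since efficient PCR doubles its product each cycle, relative recovery is about 2^(reference Ct − new Ct), and a thirtyfold loss turns Ct 30 into roughly 35. So lyse for one hour, purify immediately, and judge changes by parasite Ct. Evidence is limited, so check every batch with a low-density positive spot.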